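When live cells grown in serum are labeled with an always-fluorescent activity-based probe, a strong band on a denaturing gel need not mean that the probe's reactive group, or warhead, has reacted with anything. In human glioblastoma cells grown in 10% fetal bovine serum and labeled at 1 µM for four hours, the non-quenched Cy5 cathepsin probe GB123 gives a strong band near 66 kDa alongside the proteases cathepsin B and cathepsin L. Its analog GB125, which carries a nonreactive amide in place of the warhead, also labels that band strongly. The protein appears to be serum albumin.

It is tempting to assume that SDS-PAGE strips away all probe not attached through the warhead, so that the inactive control lane must be blank and every surviving band reports enzyme activity. That assumption fails here. A 66 kDa band in the control lane does not by itself mean that you swapped tubes or contaminated the control with active probe. Nor is the matching band in the active-probe lane evidence of a new protease target. Counting it as signal inflates apparent activity.

Labeling of this band does not need the warhead, but why it survives SDS is unknown. The likely source is nonspecific association of the probe with albumin from the medium, although residual reactive dye in the probe stocks could also explain it.

Whichever is right, run the non-quenched probe and its inactive analog side by side on cells labeled in your usual way. A band that is strong in both lanes should not be scored as activity.

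To reduce the background, use the quenched probe GB119, which stays dim until reaction with its target releases the quencher. It gives only a weak 66 kDa band, so the fix is partial. It labels mainly cathepsin L, with little or no cathepsin B in cultured cells, so cathepsin B work still needs GB123. That probe is fine when you read the cathepsin bands individually, because they run well below 66 kDa and are lost after pretreatment with a cathepsin inhibitor.

This pattern is known for one Cy5 probe family, and whether it holds for other dyes, scaffolds, serum levels or wash procedures isn't established, so don't assume those are free of it. With these non-quenched probes on serum-grown cells, expect a strong band near 66 kDa in both the active and inactive lanes, and treat it as background.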